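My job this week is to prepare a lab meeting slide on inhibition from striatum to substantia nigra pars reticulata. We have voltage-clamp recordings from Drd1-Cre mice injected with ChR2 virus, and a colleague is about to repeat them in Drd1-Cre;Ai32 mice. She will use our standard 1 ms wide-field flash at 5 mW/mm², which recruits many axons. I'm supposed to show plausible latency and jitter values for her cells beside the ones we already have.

Most people would start by taking the viral values and multiplying both by some factor, reasoning that less opsin makes responses slower and sloppier. Only the first half of that is well motivated here. Lower expression, if that is what the allele gives, delays the spike. A strong flash can nevertheless trigger it at nearly the same moment on each trial. The operation I need is addition, and adding a constant to every latency moves the average without changing the standard deviation.

So on my slide the Ai32 latency goes up, while Ai32 jitter sits level with the low viral jitter, with the points intermingled. I'll label these as expected values and leave the size of the shift open until she has pilot cells.

Here is how we'll replace the sketch with measurements.

1. She copies our conditions exactly, including the flash, the 30 second interval, the 32–34°C bath and the ionotropic glutamate and GABA-B blockers.
2. We time each individual current from the beginning of the flash to its onset. Averaging first would erase the variability we want.
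3. We graph those times in sweep order to catch drift. If amplitudes run down, we check the onsets before assuming they changed too.
4. For each neuron, we take the mean as latency and the standard deviation as jitter.
5. We estimate the offset from her pilots, then test latency and jitter separately with Mann–Whitney tests and report confidence intervals. The two sets of latencies never get pooled.

If someone suspects an intervening synapse, I'll suggest comparing with an established direct connection in Ai32 mice. Matching latency and low jitter would support direct transmission. Failures or broad scatter would call for varying the power and considering indirect recruitment.

I'll also mention that similar jitter rests on thin evidence from another pathway, and may not extend to sparse inputs, near-threshold light or other opsins.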